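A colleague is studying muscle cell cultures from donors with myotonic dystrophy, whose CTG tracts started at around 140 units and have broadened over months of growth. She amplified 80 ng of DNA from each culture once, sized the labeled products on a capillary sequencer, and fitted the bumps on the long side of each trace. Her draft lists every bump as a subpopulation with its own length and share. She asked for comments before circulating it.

Fitting one trace per culture is the customary approach, but it cannot distinguish a subpopulation from an accident of that reaction. Even with over 10,000 genomes added, minor peaks in long repeats can shift and change height between PCRs, perhaps because few templates actually amplify. Small fitting errors say nothing about this.

She should amplify every culture independently at least three to five times. A pilot of about eight reactions on a few cultures will give the standard deviation s, and (s/d)² tells her whether a desired standard error d demands more. The pilot also tests whether the problem affects her locus, since the limited evidence concerns mouse CAG tracts.

After area normalization, she should fit Gaussians to each envelope and pair up components lying much closer together than neighboring peaks do. The revised table should give each peak's mean position, height and area, with standard deviations and a detection count. Credible peaks will recur, survive averaging and stay in place with threefold more DNA. Where few qualify, she should present the averaged profile and expanded fraction.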